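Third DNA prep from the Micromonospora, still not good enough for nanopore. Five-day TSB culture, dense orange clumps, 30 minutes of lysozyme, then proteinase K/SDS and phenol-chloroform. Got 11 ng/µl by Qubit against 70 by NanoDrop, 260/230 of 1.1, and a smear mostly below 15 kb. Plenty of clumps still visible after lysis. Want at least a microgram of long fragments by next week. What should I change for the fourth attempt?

Your main problem is incomplete lysis, so start with younger, dispersed mycelium. Lysozyme barely penetrates old clumps, and the DNA you recovered probably came largely from cells that had already died. Trust the Qubit, as the NanoDrop is probably also reading RNA and residual phenol.

Homogenise a seed culture and inoculate two baffled flasks, or flasks with springs, containing 30 ml TSB. Add 0.2% glycine to one and 0.5% to the other to weaken the wall, since tolerance varies. Harvest at about 48 to 72 hours, while still growing. Wash in 10% sucrose and freeze spare pellets.

Break up 100 to 200 mg of wet cells in a glass homogeniser in 2 ml SET buffer (75 mM NaCl, 25 mM EDTA, 20 mM Tris, pH 8). Add lysozyme to 5 mg/ml and RNase A to 100 µg/ml, and incubate at 37 °C for one to two hours. Micromonospora can resist lysozyme, so include mutanolysin at about 100 U/ml if available. Test a drop with SDS before continuing: it should clear and turn stringy. If it doesn't, incubate longer or add achromopeptidase. Then add proteinase K to 0.5 mg/ml and SDS to 1%, and hold at 55 °C for two hours.

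Replace the phenol with salting out. Add NaCl to about 1.25 M and an equal volume of chloroform, invert gently for 20 minutes and spin. Precipitate the upper phase with 0.6 volumes of isopropanol, spool the DNA, wash twice in 70% ethanol and dissolve overnight in 10 mM Tris. Use wide-bore tips and never vortex the lysate.

Aim for a 260/230 near 2, NanoDrop within about 1.5 times Qubit, and most DNA above 30 kb. A 0.5x bead cleanup helps with residual contaminants, and a short read eliminator kit with a lingering smear. If purity stays poor, put a spare pellet through the same enzymes and a Qiagen Genomic-tip, using its buffers.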